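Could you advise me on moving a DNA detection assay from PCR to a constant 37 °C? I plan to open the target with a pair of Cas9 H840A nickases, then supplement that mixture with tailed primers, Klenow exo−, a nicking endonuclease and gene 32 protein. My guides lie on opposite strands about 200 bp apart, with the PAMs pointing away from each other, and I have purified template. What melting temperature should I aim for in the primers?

Aim above 50 °C, but apply that number solely to the part of each primer that reaches past the Cas9 site into the intervening DNA.

Build the oligo in three pieces, from 5′ to 3′. First comes the nicking-site tail. Next come about 16 bases complementary to the displaced flap, ending at the protospacer's PAM-distal edge, which you need hardly tune. Last comes the overhang, which continues along that strand. Grow it until its own nearest-neighbor Tm passes the threshold. You will usually finish with 30–40 target-binding bases.

A PCR-style calculation over the whole binding region can mislead you by tens of degrees. Cas9 seems to remain in place and block the polymerase coming from the other site. The earliest copies therefore offer the returning primer only its overhang's complement, in a mixture where gene 32 protein destabilizes short duplexes. If that contact fails, amplification never becomes exponential.

Allow 15 minutes for Cas9 binding and 90 for amplification, starting with 50 nM of each primer and 2 µM gene 32 protein, or 8 µM for genomic DNA. The cutoff is a working rule, which you can check with a short series of overhang lengths.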